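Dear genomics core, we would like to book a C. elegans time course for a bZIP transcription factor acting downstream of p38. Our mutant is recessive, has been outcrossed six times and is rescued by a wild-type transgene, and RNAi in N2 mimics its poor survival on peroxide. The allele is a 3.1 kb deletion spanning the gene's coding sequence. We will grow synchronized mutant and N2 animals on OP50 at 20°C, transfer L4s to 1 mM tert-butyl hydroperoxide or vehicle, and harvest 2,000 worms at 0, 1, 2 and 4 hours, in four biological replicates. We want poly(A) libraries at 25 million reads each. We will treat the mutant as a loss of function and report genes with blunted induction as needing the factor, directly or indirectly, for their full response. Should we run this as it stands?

We should first ask whether this strain really represents loss of the factor. With the coding sequence gone, the worm cannot make a truncated bZIP that ties up its dimerization partners, and recessiveness agrees with that. A 3.1 kb deletion could also remove a neighbor's regulatory element, or travel with a linked mutation. But we have six outcrosses, rescue and an RNAi phenocopy, which together tie the peroxide defect to this gene. They do not certify every transcript, but they leave us no particular reason to suspect a second lesion.

Next we can follow a mutant L4 into the peroxide. It survives poorly, so might it fail to induce genes simply because it is dying? Killing assays typically use several millimolar or more and run for many hours, whereas we use 1 mM and sample from the first hour. Widespread death is therefore unlikely, and our early samples will help distinguish a failed response from later decline. Any OP50 carried along may consume some peroxide, but both strains face that equally.

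The worm also experiences handling and continues developing toward its molt, both of which change transcription. Our vehicle samples at matched times account for those effects within each genotype, and time zero reveals baseline differences. Blunted induction is then the genotype by treatment interaction, for which four replicates at 25 million reads are a sound design. Poly(A) selection suits the messenger RNAs we want.

Finally, some genes may respond weakly because the factor controls another regulator or alters the worm's redox state. That would undermine a claim of direct binding, but we claim only a direct or indirect requirement for the full response.

We can be confident that the design supports that claim, so let us book it and run it as it stands.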